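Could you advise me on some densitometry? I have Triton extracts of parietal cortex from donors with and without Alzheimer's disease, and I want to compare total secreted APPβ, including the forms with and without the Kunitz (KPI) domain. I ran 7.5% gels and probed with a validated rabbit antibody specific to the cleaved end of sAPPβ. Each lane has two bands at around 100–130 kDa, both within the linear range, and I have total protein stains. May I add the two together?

Yes, add both bands, subtract local background, normalise to total protein and compare the groups as total sAPPβ. Summing is risky when the probe is anti-KPI, which can pick up an unidentified band near 100 kDa and cannot distinguish secreted from full-length APP. Your antibody requires the end created by β-cleavage, so it recognises neither that extra species nor the full-length protein in your Triton extracts. Your lower band is expected to derive from APP695 and your upper band from APP751 and APP770. Both belong in the total you want.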